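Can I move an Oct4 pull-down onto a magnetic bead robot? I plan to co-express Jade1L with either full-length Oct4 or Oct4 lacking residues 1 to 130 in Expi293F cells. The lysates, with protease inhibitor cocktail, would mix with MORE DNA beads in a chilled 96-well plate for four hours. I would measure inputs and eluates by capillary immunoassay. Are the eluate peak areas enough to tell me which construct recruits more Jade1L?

No, and the most useful change comes before you load the robot. Put MG-132 at 20 µg/mL into every lysate well, controls included, along with your cocktail. That is 1 µL of a 10 mg/mL DMSO stock per 500 µL. Give the dilution and binding buffers the same dose.

Your short construct appears to be degraded in Expi293F lysate while it sits with DNA beads, despite cooling and ordinary inhibitors, and MG-132 appears to stop this. Automation leaves those hours in lysate unchanged. The instrument could report a small Jade1L peak simply because little Oct4 remained to recruit it, while an input drawn at loading would look fine.

The inputs will also differ, because full-length Oct4 lowers co-expressed Jade1L and the truncation does not. Divide each eluate's Jade1L peak area by that of its own input. Include wells with Jade1L but no Oct4, since it binds MORE beads weakly by itself, and subtract their ratio from the others. Then rank the constructs by these corrected ratios, using wells with similar Oct4 recovery and binding below saturation.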